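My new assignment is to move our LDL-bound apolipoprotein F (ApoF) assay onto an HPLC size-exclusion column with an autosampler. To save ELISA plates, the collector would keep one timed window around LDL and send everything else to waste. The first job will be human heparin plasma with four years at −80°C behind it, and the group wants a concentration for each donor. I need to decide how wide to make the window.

Four years in the freezer means that the waste line could get most of what I want. On tandem Superose 6 columns, long-stored human plasma keeps very little ApoF in its LDL peak and gains a peak near 96 kDa, likely ApoF released from LDL. My column is different, so I should see the whole profile before programming any windows.

I will run one of the oldest tubes beside fresh heparin plasma, choosing normal triglycerides because hypertriglyceridemic LDL may have no detectable ApoF anyway. I will assay fractions from before LDL to past albumin, placing LDL by cholesterol and 96 kDa by size standards.

A 96 kDa peak in only the old tube supports collecting two windows, bounded at the valleys. I would total concentration times volume over both and divide by the plasma volume injected. That is an estimate, since the sum is not proven to equal the original value. One window would do only with no new peak and clearly measurable ApoF still in LDL.

Until that pair has run, I am keeping every fraction.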